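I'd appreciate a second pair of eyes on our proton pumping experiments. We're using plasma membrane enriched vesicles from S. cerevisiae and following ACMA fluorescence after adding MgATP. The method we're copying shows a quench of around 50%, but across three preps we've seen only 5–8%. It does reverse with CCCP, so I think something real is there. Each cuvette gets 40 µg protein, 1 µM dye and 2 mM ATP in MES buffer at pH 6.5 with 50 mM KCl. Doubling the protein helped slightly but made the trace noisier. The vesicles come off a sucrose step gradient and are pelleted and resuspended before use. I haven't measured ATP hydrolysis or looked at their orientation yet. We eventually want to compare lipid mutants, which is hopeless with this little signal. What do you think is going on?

My best bet is that few of your vesicles are both sealed and inside-out, which is common with yeast plasma membranes. The CCCP reversal does suggest real pumping. Low Pma1 activity and an opposing membrane potential are the other main candidates.

Try the potential first, because it takes minutes. Add 0.1 to 0.5 µM valinomycin with potassium on both sides, or replace KCl with 50 mM KNO3. A deeper quench means charge buildup was limiting. Check that 100 µM vanadate blocks the signal, since vacuolar contamination could produce a quench this small.

Next, measure vanadate-sensitive hydrolysis with and without a little detergent, titrating around 0.01 to 0.05% lysophosphatidylcholine. Include 5 mM azide throughout and subtract the activity sensitive to 40 µM oligomycin, since ABC transporters can pass for Pma1. Strong stimulation by detergent suggests mostly right-side-out vesicles, although this lipid can also activate the pump. In that case, try about 0.05% Brij 58, which can produce sealed inside-out vesicles. High activity regardless of detergent points to leaks, so resuspend gently in buffered sucrose or collect onto a cushion. If activity is low throughout, give cells 2% glucose for ten minutes before breakage, skip glucose-free washes, and use 5 mM magnesium. Starvation turns Pma1 down, and frozen storage can cut it further, even with glycerol. Gradient-purified vesicles may fare better than crude membranes, so if you freeze yours, compare fresh and thawed portions of one prep.

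If the signal stays small, reconstitute Pma1 into liposomes or use secretory vesicles from a sec6-4 strain. Reconstitution replaces the native lipids, though, so it could erase your phenotype. For the mutants, compare initial quench rates alongside hydrolysis and passive leak.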